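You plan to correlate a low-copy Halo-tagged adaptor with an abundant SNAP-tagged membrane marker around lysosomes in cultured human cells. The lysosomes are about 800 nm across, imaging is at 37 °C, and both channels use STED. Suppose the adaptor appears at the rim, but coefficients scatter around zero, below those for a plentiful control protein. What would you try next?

Model answer: The adaptor and control differ in quantity as well as possible arrangement. Any index sensitive to such a side difference can misrank its subjects. Legume gels that crush easily may be blamed for weak protein networks when trapped bubbles are probably responsible.

Here gaps in detection could act like those bubbles, lowering the score although the underlying organisation is intact. We might wrongly call the adaptor independent of the marker.

On yeast peroxisomes, a scarce protein can be located by STED while its profile remains too sparse to correlate. For lysosomes this needs testing. I would transfer Halo, generally the denser label, to the marker and image that by STED with silicon rhodamine. I would record GFP-tagged adaptor confocally beforehand or interleaved, check registration, and sample along the STED outline. If sparse detection is responsible, profiles should become more reproducible, and any association broader than about 250 nm should stand out from circularly shifted controls.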